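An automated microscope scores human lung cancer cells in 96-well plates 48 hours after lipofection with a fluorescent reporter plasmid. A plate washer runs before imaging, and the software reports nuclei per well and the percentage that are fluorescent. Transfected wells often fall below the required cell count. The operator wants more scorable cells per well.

Blaming light seeding would overlook dead cells removed by the washer. Scorable cells equal survivors times their expressing fraction. Lipofection can trigger caspase-dependent apoptosis, and blocking it can raise both terms. Therefore, add the pan-caspase inhibitor Q-VD-OPh at 100 µM, 20 minutes before the complexes, and retain it until imaging, provided the reporter's biology does not involve caspases. Evidence across lines is thin, so compare live, expressing cell counts against matched DMSO wells, collecting floating cells as well.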